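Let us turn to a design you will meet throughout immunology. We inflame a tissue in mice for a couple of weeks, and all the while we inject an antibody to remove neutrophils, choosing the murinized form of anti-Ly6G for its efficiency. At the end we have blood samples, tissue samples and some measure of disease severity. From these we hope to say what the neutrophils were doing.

Count the monocytes before you interpret the severity score, and be as alert to a gain as to a loss. You can achieve essentially perfect neutrophil removal with this antibody and end up with more monocytes in the circulation and the inflamed site. You have then changed two things. The newcomers might fill in for the missing cells, or cause a difference of their own.

Work in cells per microliter and per standard piece of tissue, because proportions swell whenever neutrophils leave the denominator. Use gates that don't depend on the masked Ly6G, divide by your inflamed isotype controls, and examine the confidence intervals. Nobody can give you a typical rise, as the data are too sparse, so measure it in your strain.

Convincingly stable counts let you proceed. Higher counts mean another experiment, perhaps with rat 1A8. You give up some depletion, so prove that tissue neutrophils still drop substantially and that monocytes now stay put. When the two regimens agree about the disease, you have grounds to talk about neutrophils.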